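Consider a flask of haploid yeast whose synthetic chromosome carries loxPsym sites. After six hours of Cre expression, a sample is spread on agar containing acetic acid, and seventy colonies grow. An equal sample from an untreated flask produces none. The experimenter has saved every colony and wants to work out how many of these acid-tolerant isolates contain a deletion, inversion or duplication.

Genotype random colonies, and in future select simultaneously for acid tolerance and a marker heritably activated by Cre.

Induction yields R rearranged and U unrearranged survivors. The untreated flask measures neither, so its blank plate cannot establish U = 0. Recombination harms cells, favoring escapers, and limited evidence suggests U can exceed R. Marker selection shrinks U.

PCR across loxPsym sites finds changes in a fraction p. Sequencing some of the remaining 1 − p finds changes in a fraction q of those. Therefore R/(R + U) is approximately p + (1 − p)q. Multiply by seventy, and report the uncertainty.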